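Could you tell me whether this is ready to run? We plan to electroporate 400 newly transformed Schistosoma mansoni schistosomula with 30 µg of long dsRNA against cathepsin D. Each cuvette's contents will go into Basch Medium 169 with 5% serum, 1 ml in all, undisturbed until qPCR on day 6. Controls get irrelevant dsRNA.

Survival is the usual fear, but your medium supports these worms well for a week. You are also relying on a momentary treatment for a lasting effect, which can fail if prolonged contact does the real work and gets cut short. Pulsed worms that are promptly washed can show just 0–15% knockdown in gut and about 50% in tegument, against over 75% with soaking, probably because the dsRNA enters by ingestion.

That failure requires removing the dsRNA, and yours stays. Transferring the whole cuvette leaves 30 µg/ml for six days, a full soaking dose with or without the pulse. Run it as written. Labs report mixed results on delivery, so let your planned qPCR confirm the expected knockdown of roughly 75% or more.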